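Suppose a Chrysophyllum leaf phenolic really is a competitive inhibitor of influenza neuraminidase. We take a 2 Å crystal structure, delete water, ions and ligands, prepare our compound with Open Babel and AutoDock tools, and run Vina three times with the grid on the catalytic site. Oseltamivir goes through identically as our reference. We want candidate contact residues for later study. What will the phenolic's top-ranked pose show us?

Vina moves a flexible ligand around a rigid pocket and ranks the placements by approximate shape fit, hydrophobic contact and hydrogen bonding. Since our phenolic is competitive, the catalytic site is the right place to search. We might wonder whether stripping the protein makes the contacts artefacts. Losing a bridging water can flip a ring or change a hydroxyl's partner, but the structural calcium does not bind substrate directly, and the pocket keeps its crystal shape without it. To spoil a shortlist, the error would have to put the ligand among different residues, and in this compact site, alternative orientations touch largely the same ones. Comparing docked oseltamivir with the known pose of its active carboxylate will also expose a gross setup error.

The top pose will therefore show a plausible fit in the sialic acid pocket, probably near some of Arg118, Arg292, Arg371, Glu119, Asp151, Arg152, Glu276 and Tyr406 (N2 numbering). We can take the contacts that recur across our three runs as candidates for later study.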